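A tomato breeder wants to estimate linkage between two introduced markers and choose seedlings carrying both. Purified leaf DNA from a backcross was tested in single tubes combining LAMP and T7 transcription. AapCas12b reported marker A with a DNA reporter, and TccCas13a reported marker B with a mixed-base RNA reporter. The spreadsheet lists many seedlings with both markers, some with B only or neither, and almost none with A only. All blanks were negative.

**1. Can these counts go straight into a linkage calculation?**

No. Activated AapCas12b can cut the mixed-base RNA reporter, so A-only seedlings may have been scored as carrying both markers. That would hide a genotype class, distort the recombination fraction and put the wrong plants in the next cross. Negative blanks do not help, because their Cas12b is inactive.

**2. What would show whether the B calls are trustworthy?**

This interference is not seen in every laboratory, so the breeder must test for it. She should add abundant synthetic A alone to the full mixture and compare channel B with a blank. A rise that needs activated Cas12b and persists without Cas13a identifies the cause. A flat channel means she should seek another explanation for the missing class.

**3. If B lights, how does she get usable counts?**

She should detect B with HheCas13a and poly(U), which AapCas12b spares, first screening primers and guides to verify one-pot signal. TccCas13a is kept only for an internal control. Once A alone leaves B at baseline, she retypes the seedlings and divides recombinants by the total scored.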